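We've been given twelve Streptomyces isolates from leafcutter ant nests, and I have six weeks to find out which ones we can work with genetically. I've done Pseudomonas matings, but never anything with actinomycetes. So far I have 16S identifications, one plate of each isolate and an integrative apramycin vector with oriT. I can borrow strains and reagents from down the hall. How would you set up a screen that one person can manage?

I'd put all twelve through one standard conjugation on two agars, then give the failures one second attempt. Borrow the nonmethylating donor ET12567/pUZ8002, which avoids methyl-specific restriction, S17-1 as a second donor, and S. lividans as a positive control. The main differences from Pseudomonas are that you mate germinating spores and select by overlaying the same plate.

Spend the first two weeks making stocks. Streak each isolate for purity and spread three lawns at 28°C, split between soya flour mannitol agar (SFM) and casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per litre, pH 7), trying oatmeal agar for poor sporulators. Harvest when powdery, filter through cotton wool and freeze in 20% glycerol. Spot each on apramycin at 0, 25, 50 and 100 µg/ml and on nalidixic acid at 25 µg/ml. Set aside apramycin resistant isolates for a hygromycin vector. Meanwhile, transform both donors and maintain them with apramycin at 50 µg/ml, adding kanamycin and chloramphenicol at 25 each for ET12567/pUZ8002 only.

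In week three, mate in two batches of six. Per isolate, wash 10 ml of the ET12567 donor at OD600 0.4 to 0.6 twice, and mix with about 10⁸ spores, heated in 2×YT at 50°C for 10 minutes and cooled. Plate neat and tenfold diluted on both SFM and casein starch agar with 10 mM MgCl₂, plus controls without donor, making about 40 plates per batch. An isolate can grow on SFM yet give no exconjugants there, and you can't predict which agar will suit it. After 16 to 20 hours, overlay each with 1 ml water containing 0.5 mg nalidixic acid and 1.25 mg apramycin. Expect colonies in 5 to 10 days, and keep the plates for two weeks.

In week four, repeat the failures without heat shock and with young mycelium, which also suits nonsporulators. Use both donors, since S17-1 can yield over tenfold more if an isolate accepts methylated DNA. Ant-associated isolates often make antibacterials, so cross-streak them against the donor and try ISP4 agar if it is inhibited. A DAP-requiring donor helps with any that are sensitive to nalidixic acid.

Keep the last two weeks for restreaking three colonies per isolate twice and confirming by PCR, with an E. coli specific reaction to exclude carryover. Added magnesium can make true exconjugants shiny and nonsporulating, so include such colonies and restreak without it. Rank by exconjugants per spore, growth rate and sporulation, and take the best two or three forward.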